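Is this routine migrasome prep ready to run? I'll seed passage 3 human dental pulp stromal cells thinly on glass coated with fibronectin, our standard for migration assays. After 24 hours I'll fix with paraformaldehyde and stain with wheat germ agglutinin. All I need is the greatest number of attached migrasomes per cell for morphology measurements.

Best answer: You've borrowed a condition from an assay with a different goal. It was selected to encourage one activity, and if your product has another source too, that selection says little about total output.

Fibronectin encourages crawling, but fibres also appear where an edge withdraws. You could get a perfectly respectable preparation and never learn that a richer one was available.

Human marrow stromal cells make migrasomes by edge retraction even when they go nowhere. For them, poly-L-lysine beats fibronectin, collagen IV and laminins on counts per cell at 24 hours, probably through better fibre attachment. I only suspect the same of pulp cells, so pilot it before committing. Put poly-L-lysine beside fibronectin, both at 5 µg/cm², and photograph each cell's whole border. Score over 50 cells per replicate in three independent runs, then keep whichever coating repeatedly gives the higher median.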